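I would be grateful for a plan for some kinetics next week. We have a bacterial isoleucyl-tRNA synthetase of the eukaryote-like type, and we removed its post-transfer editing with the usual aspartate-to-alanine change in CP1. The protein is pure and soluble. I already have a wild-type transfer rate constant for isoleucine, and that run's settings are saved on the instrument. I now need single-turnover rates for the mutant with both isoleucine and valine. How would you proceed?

Plan for transfer at about a third of your wild-type rate. Although CP1 is remote from the synthetic site, this substitution can slow synthesis, and your saved settings may end while product is still rising. The *E. coli* mutant keeps its transfer rate, but it is a poor guide to your enzyme. The factor of three rests on a single orthologue, so use it only for planning.

1. Preform the adenylate on the mutant and mix it with limiting labelled tRNA.
2. Stop one reaction at t, equal to three wild-type half-lives, and another at forty half-lives. A half-life is 0.693/k.
3. Divide early product by late product, after subtracting background, to get f. Expect about 0.88 for unchanged transfer and 0.5 for threefold slowing.
4. Compute k = −ln(1 − f)/t, and collect points at 0.25, 0.5, 1, 2 and 4 mutant half-lives.
5. Fit y = y₀ + A(1 − exp(−kt)), verify the plateau, and make sure k holds when you double the enzyme.

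Do this for each amino acid and compare them within the mutant. Using wild-type isoleucine as the reference could disguise the mutation's effect as discrimination against valine.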